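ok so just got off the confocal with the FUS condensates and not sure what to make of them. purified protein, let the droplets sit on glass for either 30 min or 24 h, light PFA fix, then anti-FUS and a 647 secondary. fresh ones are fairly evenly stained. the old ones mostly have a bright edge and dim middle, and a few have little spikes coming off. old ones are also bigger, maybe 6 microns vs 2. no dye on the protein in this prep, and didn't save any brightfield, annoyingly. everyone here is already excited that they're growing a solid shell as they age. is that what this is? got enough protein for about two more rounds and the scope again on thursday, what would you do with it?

Possibly, but my first bet is antibody failing to penetrate the older, larger, denser droplets, which gives the same rim. The spikes do suggest fibres, but don't establish a shell.

On Thursday, image fresh and 24 h droplets containing about 1% dye-labelled FUS, added before condensation. Keep some unfixed, stain the rest as before, compare similar sizes and save brightfield. Even FUS inside an antibody ring means an access problem. If FUS itself forms a ring, suspect a real shell or hollow centre.

Even labelling won't exclude a stiffer surface, so FRAP rim versus centre in unfixed droplets. If you can't label in time, try thioflavin T and dilute unfixed droplets while watching in brightfield for surviving shells. Start ageing Wednesday, and save the second round for confirmation.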